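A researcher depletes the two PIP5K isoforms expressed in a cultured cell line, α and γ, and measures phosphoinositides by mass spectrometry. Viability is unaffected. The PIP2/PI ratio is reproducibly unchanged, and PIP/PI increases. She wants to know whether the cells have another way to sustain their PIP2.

**1. What could produce this pattern without compensation?**

The knockdown itself can lower PI in living cells. Each ratio's fold change equals that lipid's fold change per cell divided by PI's. Equal proportional losses of PIP2 and PI therefore cancel, while constant PIP seems to accumulate. Replication simply repeats the bias.

**2. What must she establish first?**

She must show that PI is stable, since the decrease is poorly characterized and may not occur in her line. She should divide PI by its internal standard alone and compare identically seeded cultures within experiments, consulting counts or protein. The confidence interval must exclude any shift that would overturn her conclusion. A nonsignificant difference is insufficient.

**3. What should she do if PI falls?**

She should report lipids against their standards and an independent input measure. Detecting a fractional change d needs about 16 × (CV/d)² replicates per group, where CV is the controls' coefficient of variation. If precision is inadequate, the result is undetermined. She should then titrate a pan-PIP5K inhibitor in 30-minute treatments and reassess PI.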